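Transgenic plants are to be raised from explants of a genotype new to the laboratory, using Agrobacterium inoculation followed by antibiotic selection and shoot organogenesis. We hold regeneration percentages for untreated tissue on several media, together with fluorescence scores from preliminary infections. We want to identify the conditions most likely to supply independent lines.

Simply choosing the highest regeneration percentage could commit us to a medium on which transformed cells never make shoots. We will therefore rank candidates afresh by independent marker-positive shoots per inoculated explant under selection. Because dose changes may not rescue an unsuitable auxin, we will cross at least two auxins, each at 0.1–0.5 mg/L in 0.1 steps, with several cytokinin levels. Every candidate will be used continuously from preculture to shoot emergence, with about 3/p explants for an anticipated success rate p. Rankings based on a few shoots will remain provisional until repeated.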